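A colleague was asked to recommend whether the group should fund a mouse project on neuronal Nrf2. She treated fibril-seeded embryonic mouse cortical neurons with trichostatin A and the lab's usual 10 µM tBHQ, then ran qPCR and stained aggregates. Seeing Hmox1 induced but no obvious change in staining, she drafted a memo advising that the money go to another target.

Hold the memo, because this may be a false negative. tBHQ can switch on Nrf2 targets without reducing α-synuclein, perhaps because its own oxidative stress encourages aggregation. She should titrate it alongside CDDO-TFEA, find doses giving equal Srxn1 induction in astrocytes, and compare Jun and survival in pure neurons. An active dose that disturbs neither, likely 250 nM CDDO-TFEA, should then follow trichostatin A, with Nrf2-knockout controls. Expect aggregate staining to fall by about half. Base the funding decision on that repeat, remembering that benefit in animals needs separate validation.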